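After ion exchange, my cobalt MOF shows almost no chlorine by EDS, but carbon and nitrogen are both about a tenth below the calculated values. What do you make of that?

My best bet is that the exchange worked and the solid now carries extra mass, most likely water. Carbon and nitrogen falling by the same fraction suggests intact linker diluted by something containing neither, and about 10 wt% water would do it. First check that your calculated formula includes the new counterion, since a heavier one can have the same effect.

The next candidate is leftover exchange salt, which would show as sodium or potassium by EDS and needs more washing. The third, especially if you used a strong base such as KOH, is partial breakdown to cobalt hydroxide or oxyhydroxide, which also removes chlorine and can be invisible by diffraction.

TGA in air is the quickest way to separate them. A loss of roughly 10% below about 150 °C, with the expected oxide residue on a dry basis, means water, so report a hydrate or dry under vacuum and resubmit sealed. Little early loss and excess residue point to inorganic material. If that is ambiguous, measure cobalt by ICP: water and salt leave the cobalt to nitrogen ratio unchanged, while linker loss raises it. In that case, use a more dilute solution and shorter soaks. If you are making Co2(OH)2(bbta) from the chloride, try 1 M aqueous ammonia, which keeps free hydroxide low: three 24 hour soaks at room temperature, 1 mL per mg each. Results vary and ammonia can leach cobalt, so test a small portion and recheck that ratio.

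I'm assuming the carbon and nitrogen came from combustion analysis. If they came from EDS, a tenth is within its error.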